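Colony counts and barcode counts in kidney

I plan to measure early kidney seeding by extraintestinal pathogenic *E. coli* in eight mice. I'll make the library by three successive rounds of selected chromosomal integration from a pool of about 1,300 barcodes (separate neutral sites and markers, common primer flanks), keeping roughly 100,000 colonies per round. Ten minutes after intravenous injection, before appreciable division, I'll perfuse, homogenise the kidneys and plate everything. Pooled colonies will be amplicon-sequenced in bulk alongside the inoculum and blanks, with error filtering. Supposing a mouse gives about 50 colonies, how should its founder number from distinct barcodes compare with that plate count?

Each round of integration adds a barcode at a new site while keeping the earlier ones, so every finished cell carries three. Because the sites share primer flanks, all three amplify, and bulk sequencing loses the information about which ones came from the same cell. Keeping about 100,000 colonies per round preserves the pool's diversity and gives a very large number of combinations, but you will be reading the individual barcodes.

Fifty colonies therefore represent about 150 draws from a pool of 1,300. Some draws will repeat by chance. With reasonably even abundances, the expected number of distinct barcodes is 1,300 × (1 − e^(−150/1,300)), or roughly 140.

**Counting each distinct barcode as a founder will give about 140, nearly three times the plate count.** Error filtering and blanks will not remove the excess, because these are real barcodes. With no appreciable division and everything plated, the colony count itself is your best estimate of the viable founders recovered.

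To convert the sequencing result, correct for repeats and divide by three: founders ≈ −(1,300/3) × ln(1 − D/1,300), where D is the number of distinct barcodes. If the inoculum is uneven, use its measured frequencies to simulate that relationship. Alternatively, amplify just one locus with a site-specific primer, which should give about 49 distinct barcodes from 50 colonies.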